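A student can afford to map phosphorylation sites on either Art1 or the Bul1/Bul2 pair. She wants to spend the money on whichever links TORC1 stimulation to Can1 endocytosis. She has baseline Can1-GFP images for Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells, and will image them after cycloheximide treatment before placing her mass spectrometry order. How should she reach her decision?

The adaptors that Can1 needs for its response to cycloheximide depend on what the cells were grown in.

Question 1. Which experiment should guide her order?

She should use 10 mM ammonium sulfate as the sole nitrogen source, withholding arginine, lysine and histidine because their transport could misleadingly implicate Art1. After three hours with or without 50 µg/mL cycloheximide, she divides mean membrane fluorescence by mean internal fluorescence. The expected pattern, a drop that survives ART1 deletion but disappears without BUL1 and BUL2, selects the Bul pair.

Question 2. Wouldn't proline, with its low TORC1 activity, give a clearer answer?

No. Cycloheximide internalises Can1 in proline-grown triple mutants, so she might abandon both candidates. Support for this is limited, and she can check by treating her triple mutant in both media. Ammonium leaves room for further TORC1 activation, which a rapamycin-sensitive Npr1 shift will confirm.

Question 3. What if her phosphorylation mapping requires a proline baseline?

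She should replace cycloheximide with ammonium, which triggers Bul1/2-dependent endocytosis. The accompanying imaging needs ypt6Δ strains, because most internalised Can1 otherwise returns to the surface.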